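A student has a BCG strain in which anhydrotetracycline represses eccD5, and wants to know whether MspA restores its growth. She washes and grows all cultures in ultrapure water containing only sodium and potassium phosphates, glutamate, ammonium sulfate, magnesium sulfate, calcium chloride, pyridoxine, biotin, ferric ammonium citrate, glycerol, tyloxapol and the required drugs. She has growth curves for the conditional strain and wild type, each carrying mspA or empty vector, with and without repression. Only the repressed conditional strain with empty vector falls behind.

**1. Does she need a different medium before interpreting these curves?**

No. A change is needed when this test is run in standard 7H9, whose copper and zinc can each inhibit a porin-expressing ESX-5 conditional strain and make rescue look partial. That sensitivity can appear even without repression, while wild type carrying the porin grows normally. Her recipe, however, includes neither copper nor zinc. It does supply iron, but iron at the usual 7H9 level is tolerated. Her unrepressed porin strain also keeps pace with its empty-vector counterpart, so she can read the curves as they stand.

**2. How should she judge rescue?**

She should make the ordinary comparison. First, she checks her records to see that the repressed cultures were pre-depleted, for example for three days with 100 ng/mL anhydrotetracycline, and that the drug was replenished weekly. All cultures should have been washed and started at the same density, such as OD600 0.01, with matched antibiotics. Next, she plots the curves together and confirms that the repressed empty-vector strain stays inhibited throughout. Finally, she compares the lag, growth rate and final density of the repressed porin strain with those of the unrepressed controls in the same medium. Because they match, the curves indicate full rescue.

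**3. What remains before she reports the result?**

Three routine checks remain. She should inoculate cultures without glycerol and confirm that they do not grow, which shows that growth depends on the intended carbon source. She should immunoblot the rescued culture for EccD5, since escape from repression would also restore growth. She should also confirm that the cells retain the lipid PDIM, because losing it increases permeability independently of the porin. If all three checks pass, she can report that MspA restores growth on glycerol in this medium when EccD5 is depleted.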